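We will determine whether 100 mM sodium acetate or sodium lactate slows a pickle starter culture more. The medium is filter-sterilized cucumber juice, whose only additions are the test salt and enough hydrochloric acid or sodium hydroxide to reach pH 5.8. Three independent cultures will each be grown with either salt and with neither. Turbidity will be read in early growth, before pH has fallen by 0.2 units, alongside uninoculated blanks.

Each salt will be compared directly with the juice control. When concentrated buffer is added to hold pH, it can amplify or reverse an acid's effect despite being harmless alone, and each acid must then be tested across buffer levels, including zero. This juice receives no buffer, so that extra series is unnecessary.

We will subtract blanks, express turbidity relative to each culture's own control, and compare corrected turbidities by analysis of variance with culture as a block. Differences will be reported with confidence intervals and final pH.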